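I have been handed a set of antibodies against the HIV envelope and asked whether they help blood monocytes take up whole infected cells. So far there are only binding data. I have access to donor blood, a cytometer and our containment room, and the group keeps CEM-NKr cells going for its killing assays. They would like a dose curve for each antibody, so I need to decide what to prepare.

My biggest decision is the target. Borrowing the line would save work, but killing takes only contact, and here a monocyte must wrap around an entire cell. CEM cells are bigger than monocytes. I could get flat curves and wrongly dismiss good antibodies, so I will default to the smaller primary CD4+ T cells.

Size is only the likely explanation, and labs differ in what they see. I can check by putting both targets in my pilot.

My order of work will be this:

1. I will isolate CD4+ cells by negative selection, give them 48 hours with phytohemagglutinin, and use them three to four days after infection. I only need 10–40% of live cells to be p24-positive.
2. I will coat 30,000 targets per well for 30 minutes at 37°C, covering 0.05–1 µg/mL of antibody. Other wells will get a matched irrelevant isotype or no antibody.
3. I will add 90,000 dye-labeled monocytes and wait three hours, because stopping before two could miss the response.
4. I will wash, stain surface CD3, fix, permeabilize and stain p24.
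5. I will draw the p24 gate on the antibody-free wells. My result is the percentage of labeled monocytes positive with test antibody minus the percentage positive with irrelevant antibody.

A T cell stuck to the outside would also bring p24 with it, so I need the positive monocytes to lack surface CD3. Imaging would help me tell whole cells from virions or debris.

I should expect only a minority of monocytes to respond, and I will use the pilot to settle dose and timing. If the set includes IgA, my effectors need CD89, which makes THP-1 cells a risky substitute. Above all, I will not report an antibody as inactive on the strength of the line alone.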